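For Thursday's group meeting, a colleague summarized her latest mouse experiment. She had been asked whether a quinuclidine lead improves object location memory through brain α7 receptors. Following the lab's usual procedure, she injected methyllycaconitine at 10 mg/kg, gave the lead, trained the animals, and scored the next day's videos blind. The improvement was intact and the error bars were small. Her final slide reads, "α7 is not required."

The slide should read, "Inconclusive, because brain blockade was not verified." So little methyllycaconitine reaches the mouse brain that this dose may leave roughly five in six α7 receptors free. Precise scoring cannot compensate for that. She should rerun the test with a blocker selected for near-complete brain occupancy, for example subcutaneous NS-6740 at 10 mg/kg, checking that it is inactive alone and stops a reference α7 agonist. Experience with methyllycaconitine varies among labs, so she should first measure both blockers' occupancy by forebrain radioligand binding, using her own route and timing.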